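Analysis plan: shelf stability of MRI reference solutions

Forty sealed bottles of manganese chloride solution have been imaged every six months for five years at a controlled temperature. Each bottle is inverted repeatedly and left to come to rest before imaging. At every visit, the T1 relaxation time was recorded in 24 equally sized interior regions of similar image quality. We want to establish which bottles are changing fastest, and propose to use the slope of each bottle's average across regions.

Each bottle holds a freshly mixed liquid, so all its regions share one true rate of change. Averaging can disappoint when regions have their own trajectories, as in the ageing cortex, where it removes true slope variance along with error and leaves the mean about as reliable as a typical region. Here, the true differences between bottles survive averaging intact while independent noise shrinks. We will therefore use the average as proposed.

We will inspect the images for artefacts, average the 24 values at each visit, and express the result as a percentage of that bottle's mean over all visits. We will then regress these percentages on time in years and rank the bottles by the magnitude of their slopes, reporting 95% confidence intervals.

The intervals will come from the scatter of visit averages around each fitted line, because errors affecting a whole image remain after averaging. Residual plots will be checked for curvature and for jumps after scanner servicing. No search for a more reliable individual region is needed.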